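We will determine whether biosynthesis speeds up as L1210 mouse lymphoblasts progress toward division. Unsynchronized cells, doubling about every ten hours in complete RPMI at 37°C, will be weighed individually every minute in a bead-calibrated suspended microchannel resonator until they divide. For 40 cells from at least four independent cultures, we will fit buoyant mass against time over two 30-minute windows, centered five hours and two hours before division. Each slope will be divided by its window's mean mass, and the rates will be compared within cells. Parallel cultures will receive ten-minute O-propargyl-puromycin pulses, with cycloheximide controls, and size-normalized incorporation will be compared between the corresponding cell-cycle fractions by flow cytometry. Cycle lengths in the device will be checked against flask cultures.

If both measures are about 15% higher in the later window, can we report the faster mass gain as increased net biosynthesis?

A ten-hour doubling time implies growth of about 7% per hour. For a cell with a buoyant mass near 60 pg, that is about 2 pg per window, and a 15% increase adds roughly 0.3 pg. With thirty readings at a precision near 0.1 pg, each slope should be good to a few percent, and forty paired cells should resolve the difference comfortably. Cells will be about a quarter heavier in the later window, but dividing by mean mass already removes that effect.

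The main interpretive question is whether buoyant mass could rise this way without more material being made. Water is a poor candidate because its density is so close to that of the medium. Even an extra 10% of cell volume would shift the reading by less than a picogram, and pure water would shift it downward. Mitotic swelling is also expected mainly in the last half hour or so, whereas the later window closes an hour and three quarters before division. Salt or free amino acids could add buoyant mass, but supplying the whole difference would require several percent of extra volume within half an hour, and would not readily explain a matching rise in puromycin incorporation.

DNA is large enough to deserve consideration. Copying about 6 pg over five hours contributes roughly half a picogram of buoyant mass per hour, similar to the effect in question. However, the earlier window probably lies within S phase and the later one near or beyond its end, so replication should leave the difference unchanged or work against it. It is biosynthesis in any case.

The two assays also cover each other's weaknesses. Puromycin labeling reports translation without accounting for turnover, while mass gain includes losses. Slower degradation could contribute to the mass result, but that still counts toward net biosynthesis. A device artifact would not be expected to appear in the parallel cultures, and the cycle length comparison addresses stress in the channel.

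Yes, if both measures rise as described, I am confident that increased net biosynthesis per unit mass in the later window is the appropriate reading. The study should go ahead as designed.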